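A retinal neuron bathed in three synaptic blockers may still fire when the light goes out. One receptor type probably escapes full inhibition, but anyone trusting the drugs will look for a separate pathway to explain the burst.

Plant cells with an inducible growth-hormone gene can likewise form extra callus tissue without inducer, because the switch leaks, so induction appears useless. Each experiment has a supposed zero that is really a low, effective dose.

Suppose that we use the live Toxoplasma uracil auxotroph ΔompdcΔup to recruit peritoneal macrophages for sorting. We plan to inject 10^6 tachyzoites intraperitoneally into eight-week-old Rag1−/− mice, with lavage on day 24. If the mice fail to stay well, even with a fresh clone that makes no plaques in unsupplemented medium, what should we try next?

A pass-or-fail test is certifying complete inactivity here, though weak activity can escape it and build over time. Auxotrophy stands in for the drugs or switch, and slow division, probably on host uracil, for the leak. Expect tenfold growth by day 12 and death within two to three weeks. Blaming revertants and recloning would waste another cohort.

Genuine auxotrophs can multiply in mice, so measure how much nutrient rescues them.

1. Wash your stock and cps1-1, which this host reportedly survives, and infect fibroblasts.
2. Supply no uracil, or twofold steps from 0.25 to 512 µM.
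3. Count parasites per vacuole at 32 hours. Expect onset near 1 and 32 µM, respectively.
4. Harvest by day 12, or pilot cps1-1 for four weeks with humane endpoints.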